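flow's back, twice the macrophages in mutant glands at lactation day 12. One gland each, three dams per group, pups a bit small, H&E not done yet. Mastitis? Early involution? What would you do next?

I wouldn't call it either yet. My first guess is an underdeveloped or poorly secreting gland, which would explain the small pups and, with less epithelium, raise the macrophage percentage. Three dams per group is only a lead, so get the H&E done next, on both thoracic #3 and inguinal #4 from the same dams if you saved them. Gland pairs can regress independently, though how often is unclear, so a normal #4 alone can't exclude involution.

- Sparse, small alveoli with extra fat would support poor development. Check whether the pups lagged from the first days.
- Shed cells and collapsing alveoli would suggest early involution, particularly if growth flattened late. Confirm with cleaved caspase-3 and phospho-STAT3 at both positions, remembering that weak suckling can trigger it.
- Neutrophils packed into lumens would point to mastitis. Look for Ly6G-positive cells if your panel allows, and culture milk from the next dams if they're raised.

Meanwhile, check whether the doubling holds as cells per gland or per gram, and whether gland position, lymph node removal and digestion were consistent. F4/80 staining on sections gives you an independent count. If the increase holds in otherwise normal tissue, a direct effect on macrophages becomes more plausible.

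For the repeat, I'd use five or six dams per group, each fostering six wild-type pups, with daily weights and pups left on until collection. If those pups still grow poorly, the problem lies with the dam. Inspect all five pairs, note which teats are suckled, and collect #3 and #4 separately, comparing genotypes within each position.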